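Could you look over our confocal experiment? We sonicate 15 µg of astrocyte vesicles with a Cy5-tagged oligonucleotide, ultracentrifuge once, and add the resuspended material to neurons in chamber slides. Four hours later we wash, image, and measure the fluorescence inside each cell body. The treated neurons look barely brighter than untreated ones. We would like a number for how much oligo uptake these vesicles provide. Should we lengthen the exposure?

Dim images like these can arise before the neurons are ever treated, because re-pelleting so few vesicles can discard almost all their associated oligo. Longer exposure cannot restore it. Unless you have confirmed recovery, load in culture-compatible medium and apply the complete mixture without spinning. Give neighbouring chambers the same total oligo, buffer and final volume, with no vesicles. Wash the neurons, image at identical settings, and subtract the control's mean intracellular intensity. The remainder estimates vesicle-dependent uptake. Losses may differ between laboratories, so check yours by comparing bead-captured fluorescence before and after spinning.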